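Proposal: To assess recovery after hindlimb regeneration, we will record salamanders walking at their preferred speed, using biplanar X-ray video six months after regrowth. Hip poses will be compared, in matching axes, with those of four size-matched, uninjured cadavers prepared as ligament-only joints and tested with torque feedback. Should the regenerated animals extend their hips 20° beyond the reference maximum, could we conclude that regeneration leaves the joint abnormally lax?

Review: The reference group differs from the study group in more than the treatment, and its highest value is serving as the edge of normality. Under those conditions, a perfectly healthy subject can look abnormal. It may simply differ from the few individuals chosen, or reach positions that the reference procedure never explored.

Here, regeneration is confounded with being alive and walking rather than dissected and manipulated. The tempting assumption is that dissection only adds mobility, making any excess doubly convincing. You could thereby report a defect that uninjured animals also show.

That conclusion would not follow. About 20° of extension beyond a small cadaver series can occur in ordinary salamander walking, and the series itself can spread over 40°. The observation is thinly supported and unexplained, so it doesn't prove your animals normal either. It does mean that the cadaver maximum cannot be your diagnostic threshold.

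Add living, uninjured controls of similar size, filmed at comparable speeds with the same equipment and axes. Compare complete strides, including endpoints as well as total excursion, and show the variation between animals. Claim altered gait only if the regenerated group departs from those living controls, and test laxity separately by loading both groups' joints identically.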